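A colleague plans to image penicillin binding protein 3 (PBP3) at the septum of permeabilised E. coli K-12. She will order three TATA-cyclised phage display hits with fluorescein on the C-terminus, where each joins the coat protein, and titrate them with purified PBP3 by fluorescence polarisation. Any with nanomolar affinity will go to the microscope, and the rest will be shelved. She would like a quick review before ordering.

The shelving rule could cost her the best probe. A bicyclic PBP3 binder can appear micromolar with fluorescein at its phage-fused C-terminus, yet low nanomolar with the dye at its N-terminus or with no dye. This rests on one peptide, so it doesn't establish which end will suit hers.

She should order each probe candidate labelled at either end and titrate the two forms side by side. She should also measure the unlabelled peptides by surface plasmon resonance, checking for well-fitted, reference-subtracted curves and consistent independent repeats. Those values show whether a weak titration reflects the peptide itself. Only large gaps matter, because the two techniques seldom agree exactly.

Where the C-terminal conjugate matches the unlabelled peptide, her intended design is fine. Where the unlabelled peptide is much tighter, she should keep the hit and move or redesign its label. She can shelve hits that are also weak unlabelled, and take the best-binding conjugate forward to imaging tests.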